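"This peptide binds anything" is a tempting verdict when phage displaying it cling to wells coated only with milk protein. It can be wrong. Peptide and tagged linker can be sticky together, for reasons unresolved, while the same peptide on three alanines is selective.

"More of this protein cures the defect" can be equally wrong in yeast. A protein carrying a foreign tail or detection tag may rescue cells when its normal form cannot. That mechanism is also unknown. In both cases, something done by the modified molecule gets credited to the original.

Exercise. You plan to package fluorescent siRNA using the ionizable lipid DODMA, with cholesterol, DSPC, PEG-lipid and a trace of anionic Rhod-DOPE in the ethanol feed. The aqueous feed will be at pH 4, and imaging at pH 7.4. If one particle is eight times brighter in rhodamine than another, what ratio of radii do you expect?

Solution. The calculation requires knowing where a labelled molecule sits, and its unlabelled relative is an unsafe guide, since additions can create new contacts. The fluorescent headgroup is our linker or tail, although the cases need not share a mechanism. It leaves the lipid negative while DODMA is positive. Dye confined to the shell gives a radius ratio of √8, or 2.8. Dye spread throughout gives the cube root, 2, so assuming a shell would exaggerate the difference.

Provisionally, expect 2. Rhod-DOPE premixed into MC3 particles reports volume, probably because it joins RNA in the core during acidic assembly, and cargo per rhodamine hardly changes with size. Whether DODMA does likewise must be checked. Measure radii by scattering and fit the exponent relating brightness to radius. Include a batch with labelled PEG-lipid, which should give the area exponent of 2, and use the cube root for rhodamine if its exponent is near 3.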